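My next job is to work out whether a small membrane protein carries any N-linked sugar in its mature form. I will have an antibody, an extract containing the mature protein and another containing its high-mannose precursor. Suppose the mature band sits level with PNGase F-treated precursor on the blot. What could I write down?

I couldn't write "sugar-free" yet, because my gel might hide one remaining sugar. Endo H leaves a single GlcNAc, and its product can run just above the PNGase F product, probably because of that sugar, though PNGase F's conversion of asparagine to aspartate could also be responsible. The evidence is thin and comes from fly rhodopsin, so I need to test my own protein. I'll digest the precursor fully with each enzyme and run the stopped digests separately and mixed. Unless the mixture reproducibly gives two bands, I'll take the question to mass spectrometry.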